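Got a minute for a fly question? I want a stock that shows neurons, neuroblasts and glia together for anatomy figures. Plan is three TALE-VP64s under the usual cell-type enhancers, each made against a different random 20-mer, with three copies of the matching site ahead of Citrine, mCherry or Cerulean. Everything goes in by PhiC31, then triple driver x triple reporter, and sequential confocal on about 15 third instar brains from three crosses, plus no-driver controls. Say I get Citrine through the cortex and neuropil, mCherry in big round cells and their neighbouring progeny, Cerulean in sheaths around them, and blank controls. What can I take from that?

The blank controls show that the reporters need a driver. Could one TALE be switching on another's reporter, though? Unrelated random 20-mers differ at roughly 15 positions, and a handful of mismatches usually cripples TALE binding, so that's very unlikely. It would also copy one cell type's pattern into a second channel, whereas you have three distinct patterns, each with the right anatomy. The mCherry in neighbouring progeny is expected, because daughters inherit both fluorescent protein and activator from the neuroblast.

If that holds across the three crosses, your system labels neurons in Citrine, neuroblasts and their recent progeny in mCherry, and glia in Cerulean. Use it for the figures.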